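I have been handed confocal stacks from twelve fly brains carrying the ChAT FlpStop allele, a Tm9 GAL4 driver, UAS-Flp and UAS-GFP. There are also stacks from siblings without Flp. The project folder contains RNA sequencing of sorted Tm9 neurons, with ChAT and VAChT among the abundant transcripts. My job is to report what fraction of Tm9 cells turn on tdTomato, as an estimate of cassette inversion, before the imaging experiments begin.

Is there any reason not to count red cells here? A UAS reporter within a gene can stay dark despite GAL4 and Flp, apparently when the cell keeps that locus silent. I would worry about Gad1 or VGlut in a cholinergic neuron, and would want a broad-driver cross before blaming either stock. But this insertion is in ChAT, and the sequencing shows that these very cells transcribe ChAT. The locus is active, so ordinary counting is appropriate.

1. I will confirm the genotypes and check that all stacks were acquired with the same settings.
2. I will use the siblings without Flp to set the red background threshold, and fix it before opening the experimental images.
3. I will outline Tm9 cell bodies using only the green channel, so that red brightness cannot influence which cells I choose. Following each through adjacent slices will stop me counting it twice.
4. I will score each outlined cell as above or below the red threshold.
5. For each brain, I will divide the number of double-positive cells by the number of GFP-positive cells.
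6. I will plot all twelve fractions and report their mean with a confidence interval, treating the brain as the replicate.

A working combination usually labels somewhere around 70 to 95 percent of cells, depending on driver and locus. If my value is far below that, I will look at the cross, Flp and the image quality first. I will describe the number as a lower bound on inversion, as usual, since a recently flipped cell may not have accumulated enough tdTomato to see.

Nothing here calls for extra pan-neuronal crosses or cell sorting. I can start counting from the stacks I already have.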